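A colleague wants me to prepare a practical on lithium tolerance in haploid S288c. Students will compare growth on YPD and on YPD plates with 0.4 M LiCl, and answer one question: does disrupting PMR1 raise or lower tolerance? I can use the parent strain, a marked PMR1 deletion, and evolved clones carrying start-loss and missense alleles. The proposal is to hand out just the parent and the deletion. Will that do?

When would I distrust this deletion? On high-NaCl plates, it makes S288c sensitive while the evolved PMR1 alleles make it resistant. Anyone explaining adaptation to sodium has to rebuild the actual alleles and test them on that medium.

These plates contain LiCl, though, and lithium tolerance is the whole question. The deletion and the evolved alleles both confer lithium resistance, so the deletion gives the right direction. I have no new strains to build, and the ordinary spot test will serve.

First, I'll streak both strains for single colonies and confirm the deletion by PCR across both junctions. I'll check that the parent has the same mating type and nutritional markers, so that the comparison is fair.

Second, I'll pour YPD with and without 0.4 M LiCl from one batch of medium, keeping the volume and drying time the same.

Third, I'll grow three separate colonies of each strain overnight in YPD. Students will adjust the cultures to the same optical density and make five tenfold dilutions of each.

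Fourth, they'll spot 5 µL of every dilution onto both media, with parent and deletion side by side on each plate. Once the spots have dried, the plates go to 30 °C and get photographed daily until the colonies can be scored.

Fifth, they'll record the last dilution that grows and the size of the colonies. The plain YPD plate will reveal uneven loading or a general growth defect, and they should read the lithium plate against it. Better growth of the deletion on lithium, consistent across the three cultures, means that losing PMR1 raises tolerance.

I'll have the worksheet ask specifically about lithium, so that nobody writes a conclusion about salt in general. The proposal is sound, and I'll hand out the parent and the deletion.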